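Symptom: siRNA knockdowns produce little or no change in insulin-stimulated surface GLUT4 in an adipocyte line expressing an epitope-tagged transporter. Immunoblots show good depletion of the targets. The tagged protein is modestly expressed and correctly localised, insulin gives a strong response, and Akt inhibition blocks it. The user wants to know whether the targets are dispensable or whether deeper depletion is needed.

Repeat the important knockdowns in parental cells and measure endogenous GLUT4. Use a validated surface antibody on live, cold cells without glucose, or plasma membrane fractionation supported by glucose uptake. A tagged transporter can respond normally to insulin and inhibitors yet be largely insensitive to gene depletion, so deeper knockdown may only waste time.

To decide whether the line remains usable, deplete about ten regulators, including Rab10, Stx16 and Trarg1, to a similar extent in both lines. Measure surface GLUT4 and transferrin receptor (TfR) at zero, submaximal and maximal insulin, along with total GLUT4. Divide each signal by its non-targeting control, then regress reporter-line responses on parental responses for each cargo and dose.

- If the GLUT4 slope approaches one with only replicate-level scatter, keep the reporter.
- If GLUT4 is flat but the TfR slope is near one, suspect the reporter and switch readouts.
- If both are flat, check transfection and noise.

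Direct evidence is limited to one construct and cell model, so test each line before trusting or rejecting it.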